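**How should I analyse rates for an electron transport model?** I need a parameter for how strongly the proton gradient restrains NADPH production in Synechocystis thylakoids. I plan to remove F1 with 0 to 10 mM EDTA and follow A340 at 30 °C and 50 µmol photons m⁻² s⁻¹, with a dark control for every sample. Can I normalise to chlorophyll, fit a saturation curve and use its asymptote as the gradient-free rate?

**Best answer**

Many people would ask about background drift at 340 nm, but your dark controls account for that. The weaker assumption is that an increasingly strong extraction changes only one thing. Such treatments also remove other poorly secured components, and the depleted sample gets taken for the natural one. In yeast, RNA–DNA hybrids at rapidly induced genes can seem absent while a control gene looks fine, probably because only the sturdier hybrids last through purification.

Your EDTA will take phycobilisomes off with the F1. These antennae contain no chlorophyll, so your normalisation cannot see them go. At your irradiance, their loss cancels enough of the uncoupling benefit to produce a convincing asymptote about 35% above baseline. The real effect is roughly twofold, so your model would make the gradient much too weak a brake.

Fit only rates measured after restoring the antennae. Wash the membranes into 10 mM MgCl₂ buffer, and give every sample, including the zero dose, purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll. Incubate for 20 minutes in darkness, pellet, and confirm that extra antennae bring no further increase. Accept the upper rate as gradient-free when it approaches that of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP.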